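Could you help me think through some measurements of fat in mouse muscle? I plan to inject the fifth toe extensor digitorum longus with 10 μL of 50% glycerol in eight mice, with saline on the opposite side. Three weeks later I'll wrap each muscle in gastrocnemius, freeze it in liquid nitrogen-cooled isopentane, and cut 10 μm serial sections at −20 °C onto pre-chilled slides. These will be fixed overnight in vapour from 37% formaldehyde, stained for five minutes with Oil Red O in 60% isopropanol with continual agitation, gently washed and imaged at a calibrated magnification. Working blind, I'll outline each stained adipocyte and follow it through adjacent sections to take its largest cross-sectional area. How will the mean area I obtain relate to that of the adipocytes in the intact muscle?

Let's draw an adipocyte, roughly 30 to 50 μm across, and put our 10 μm slices through it. A random slice would underestimate its widest area, but we follow the cell and take the maximum. One slice will contain the equator, so geometry should cost us only a few percent at most.

Now let's ask what we are outlining. Oil Red O marks the lipid, so its outline represents the cell only if that lipid stays in place. Because each cell is several slices thick, the knife opens essentially every one. Our equatorial slice is a disc of fat with a thin rim and no top or bottom. At −20 °C that fat is still soft enough to smear or pull out, and on warming it becomes oil. Chilled slides and vapour fixation help, but formaldehyde crosslinks protein and does not anchor triglyceride. We then agitate these open discs in 60% isopropanol and wash them. Fat can detach, retract into smaller beads or run into neighbouring pools.

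Would taking the maximum rescue us? It helps if losses are occasional, but all the central slices of a cell are exposed in the same way. A remnant with 80% of the true diameter gives only 64% of the area, and large cells are particularly liable to empty. Conversely, smears and merged droplets can give falsely large outlines, especially in the clusters that glycerol produces. We cannot expect these errors to balance.

So we should expect an unreliable mean, most likely smaller than that of the intact adipocytes, with missing cells and some oversized blobs. The size of the bias needs a direct comparison. We could outline cell boundaries using perilipin and laminin staining, keeping the serial maximum approach, and check against confocal stacks of lipid-stained whole muscles, fixed and cleared without lipid solvents or decellularised, in which the droplets have never been cut.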